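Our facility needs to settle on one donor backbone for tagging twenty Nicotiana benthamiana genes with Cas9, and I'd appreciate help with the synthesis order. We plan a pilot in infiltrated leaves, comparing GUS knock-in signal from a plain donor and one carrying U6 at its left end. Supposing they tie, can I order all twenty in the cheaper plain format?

A tie wouldn't justify that order. In infiltrated N. benthamiana leaves, left-end U6 gives no detectable gain, while right-end U6 raises knock-in signal about fourfold. You could lock twenty projects into the weaker design.

Add a donor with reversed U6 at the right end to the pilot. Run all three with and without nuclease, and compare nuclease-dependent GUS against the plain donor. The placement difference is established at NbPGK, so make right-end U6 your leading candidate for other genes. Order a backbone that accepts U6 at either end, and advance the better placement for each target.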